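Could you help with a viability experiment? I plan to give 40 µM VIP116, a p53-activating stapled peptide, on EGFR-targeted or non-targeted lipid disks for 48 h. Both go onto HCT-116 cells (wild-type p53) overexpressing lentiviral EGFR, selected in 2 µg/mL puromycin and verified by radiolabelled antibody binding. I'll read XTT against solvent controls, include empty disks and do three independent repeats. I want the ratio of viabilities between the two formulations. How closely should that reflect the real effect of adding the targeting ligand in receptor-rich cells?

I picture myself as one of these cells, freshly trypsinised and settling into a well. Have I come through selection with my p53 response intact? I inactivate puromycin, so it is no longer much of a stress, and a short selection for resistance gives little advantage to rare p53 mutants. After an overnight recovery without it, I should respond normally, and any lingering stress is shared by both arms.

Then the disks arrive. If they are targeted, I bind them within minutes and internalise them, degrading some receptors as I go. Am I still receptor-rich on day two? Perhaps less so, but I was when dosing began, and my transgene keeps supplying replacements. Downregulation would have to stop uptake almost immediately to erase the advantage. If the ligand is EGF, I also receive a signal, although my mutant KRAS should blunt its growth effect. Empty disks of both kinds would reveal that contribution.

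Over the following hours, peptide reaching my cytosol frees p53, and I arrest or die. If arrested, I may enlarge and keep reducing XTT, so I look somewhat healthier than a cell count would suggest. That could compress the difference a little, but 48 hours allows untreated neighbours roughly two doublings, enough for arrest to show clearly if they stay subconfluent.

I therefore expect the ratio to reflect the real effect of adding the ligand reasonably closely, within ordinary assay scatter. With matched peptide loading, I would run it as planned and report it as relative metabolic viability at 40 µM and 48 hours.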